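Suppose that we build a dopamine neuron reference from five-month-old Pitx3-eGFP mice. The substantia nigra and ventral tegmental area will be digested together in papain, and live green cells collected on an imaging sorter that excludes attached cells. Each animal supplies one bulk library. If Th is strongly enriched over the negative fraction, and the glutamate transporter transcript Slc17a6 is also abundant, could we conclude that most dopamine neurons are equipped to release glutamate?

Unlabelled neighbours riding along in doublets would be the first worry for most readers, but the imaging gate removes them.

That leaves the assumption that every correctly labelled cell is the intended kind. Labels are declared specific after inspection of only some cell types, and those overlooked are later mistaken for the target. The supposedly neuron-restricted synapsin promoter, for instance, can drive a delivered gene in the sensory hair cells of the gerbil ear.

Here the overlooked cells are mostly medial Pitx3 neurons, some apparently glutamatergic. They could supply much of the Slc17a6 while other cells supply Th, making dual identity seem commoner than it is. Some dopamine neurons really do express Slc17a6, but a pool cannot say how many.

The reporter includes neurons with little dopamine transporter (Slc6a3), and roughly half of that group is non-dopaminergic. Although the group accounts for only about one labelled cell in nine in tissue, it can exceed one in two after adult isolation. The size of this shift is not well established across preparations. Index-sort and sequence individual cells, define classical dopamine neurons by Th, Slc18a2 and Slc6a3 together, and score Slc17a6 within them, treating Th-positive, transporter-low cells separately. Count the same groups in age-matched sections spanning the midline, and weight by those tissue fractions before making any claim about "most" dopamine neurons.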